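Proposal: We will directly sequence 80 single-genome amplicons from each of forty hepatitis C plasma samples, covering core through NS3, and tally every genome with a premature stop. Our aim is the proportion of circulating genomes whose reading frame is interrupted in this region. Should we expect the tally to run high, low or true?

Review: Several genomes from one population may carry the same change, which calls for care whenever sightings stand in for events. Descendants of one mutant then pass for several mutations. Hepatitis C stops can be inherited in this way, probably because intact genomes in the same cell provide the proteins, so a mutation rate at this depth should count each once per host, outside editing hotspots.

Here, however, the quantity sought is how common interrupted genomes are. An inherited stop interrupts the frame just as a new one does, and both belong in the numerator. Expect the tally to run true, within sampling and assay error. Count every stop-bearing genome and divide by the number scored, as proposed.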